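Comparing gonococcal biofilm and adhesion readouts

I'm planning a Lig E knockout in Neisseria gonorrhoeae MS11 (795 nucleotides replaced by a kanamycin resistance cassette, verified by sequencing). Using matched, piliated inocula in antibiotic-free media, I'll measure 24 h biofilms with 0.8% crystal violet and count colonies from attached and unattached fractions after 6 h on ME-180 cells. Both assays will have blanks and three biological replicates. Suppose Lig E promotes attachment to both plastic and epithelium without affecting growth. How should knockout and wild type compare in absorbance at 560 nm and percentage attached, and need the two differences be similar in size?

Your gonococci will start gripping the surface and each other with their pili soon after inoculation. Over six hours on ME-180 cells they will divide and form microcolonies, and some will switch pilus or Opa expression. To mimic a Lig E effect, switching would have to leave much of one population in a different state. That is unlikely over a few generations from matched, piliated inocula, provided you pick colonies of similar opacity.

At harvest, the bacteria face cooling, drying and incomplete dispersal, so a microcolony may plate as one colony. Losses shared by both strains will shift the percentages but should preserve their order. Prompt plating and thorough mixing should keep this modest.

By 24 hours on plastic, some cells will be starving and autolysing, and crystal violet will stain dead cells and released DNA along with the living. With equal growth and no kanamycin stress, there is little reason for this to reverse an attachment defect, although it means you are measuring total retained biomass.

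Under your supposition, the knockout should give both a lower blank-corrected absorbance at 560 nm and a lower percentage attached, calculated as attached counts divided by attached plus unattached counts. Total counts should be broadly similar between strains. The two reductions need not match in size, because one reflects a day's accumulation of cells and matrix on plastic, while the other is a bounded fraction of viable bacteria on receptor-bearing cells at six hours. A large drop in one and a modest drop in the other would be entirely consistent.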